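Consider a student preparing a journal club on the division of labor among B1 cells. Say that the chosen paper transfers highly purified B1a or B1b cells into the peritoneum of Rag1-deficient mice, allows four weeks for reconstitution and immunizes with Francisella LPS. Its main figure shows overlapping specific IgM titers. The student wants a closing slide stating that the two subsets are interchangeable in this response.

A transfer group is named for its input, but its antibody comes from the cells present later. With this protocol, animals given B1a cells can finish with both subsets, while those given B1b cells largely keep their phenotype. Overlapping titers may thus compare a mixture with B1b cells. Because the outcome differs across laboratories, each experiment needs its own check.

The student should look for endpoint peritoneal counts from every recipient, including unimmunized controls. B1 cells are identified as CD19-positive, IgM-high, IgD-low or negative, CD43-positive and CD23-negative, and are then separated by CD5 using an isotype control. For each subset:

Cell number = live cells recovered by lavage × that subset's fraction of live cells.

Where recovered phenotypes agree with the sorted ones, the groups can be compared directly. Where they are mixed, neither the titers nor a correlation with final counts assigns the antibody, as CD5 is no record of descent. If the counts show mixing or are absent, the slide should read, "Recipients of either preparation made comparable specific IgM."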